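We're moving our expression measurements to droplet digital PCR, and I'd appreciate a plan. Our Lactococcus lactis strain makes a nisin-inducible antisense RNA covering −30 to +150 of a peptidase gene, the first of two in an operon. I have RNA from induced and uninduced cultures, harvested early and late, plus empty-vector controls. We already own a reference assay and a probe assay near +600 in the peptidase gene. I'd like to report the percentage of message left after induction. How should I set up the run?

A positive droplet shows only that the stretch between the primers was present, whether it came from a whole message or a fragment. Antisense can deplete its binding site while leaving downstream RNA nearly unchanged, so your +600 assay could give a precise count and still miss the knockdown.

1. **Order a primary assay that crosses +150.** Place the forward primer near +30 and the reverse wholly outside the targeted region, near +210. Put the probe between them, just beyond +150. This assay needs continuity across most of the paired site. Unlike a pair wholly inside that site, it cannot exponentially amplify the antisense or plasmid.
2. Keep the +600 assay and add one for the second gene to map the extent of the loss. Track the antisense with one primer in transcribed vector sequence and one in the insert.
3. Treat each RNA with DNase and make one random-primed cDNA. Run both harvests, because silencing may weaken with time. Dilute enough to leave plenty of negative droplets.
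4. Obtain copies per droplet as −ln(fraction of negative droplets), and correct for dilution. The percentage remaining is 100 × (target/reference, induced) ÷ (target/reference, uninduced). Never average across positions.
5. Verify that the new assay is essentially blank on plasmid free of chromosomal DNA and unaffected by nisin in the empty-vector strain.
6. Reverse-transcribe an equal blend of induced and uninduced RNA. Its count should match the mean of the separate counts. A shortfall suggests interference by the antisense.

A fall confined to the boundary assay means local loss, while a fall in the second gene means that it could contribute to any phenotype. If antisense is present and every count holds steady, test peptidase activity for a translational block.

The support for this positional effect is narrow and inconsistent between labs. Your strain may clear the entire message, which you can check by seeing whether both peptidase assays fall together.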